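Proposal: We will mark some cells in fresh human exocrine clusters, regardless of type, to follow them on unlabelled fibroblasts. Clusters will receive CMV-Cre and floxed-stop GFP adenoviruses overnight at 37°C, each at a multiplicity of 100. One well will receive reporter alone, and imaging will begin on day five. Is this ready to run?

Review: Reporter leakiness is the obvious objection, but your reporter-only well covers it.

I also considered the long incubation, because unstabilised material can lose its original character while it sits. Mouse blood can lose plasma arginine within hours, probably through continuing enzyme activity. Warm acinar cells lose amylase expression, which is why Amylase-Cre labels more of them when delivered overnight at 4°C before rewarming.

That penalty, however, requires a promoter tied to the vanishing state. Yours is CMV, which works in acinar and duct-like cells alike, so Cre will be made as they change. These are ordinary conditions for warm adenoviral transduction. Go ahead overnight at 37°C, wash off the virus, and image on day five as proposed.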